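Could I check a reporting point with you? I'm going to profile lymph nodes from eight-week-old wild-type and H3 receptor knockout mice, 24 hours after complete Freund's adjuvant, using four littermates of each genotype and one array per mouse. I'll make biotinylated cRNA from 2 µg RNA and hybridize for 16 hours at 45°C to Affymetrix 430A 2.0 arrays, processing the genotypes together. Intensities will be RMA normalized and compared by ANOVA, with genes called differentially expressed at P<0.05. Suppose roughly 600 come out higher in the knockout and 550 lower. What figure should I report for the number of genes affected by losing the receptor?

Each array value reflects labelled cRNA bound to a probe set. It varies with transcript abundance, but also with the cellular makeup of each inflamed node, amplification and hybridization. Processing the genotypes together and applying RMA limit systematic technical differences, but random differences between two sets of four mice remain, and each probe set gets its own chance to pass the threshold.

The useful question is what would appear if losing the receptor changed nothing. The 430A 2.0 array carries about 22,700 probe sets. Testing them all at P<0.05 would be expected to yield about 1,135 hits by chance, divided roughly equally between higher and lower. The supposed result is 1,150, split 600 to 550, which is almost exactly that pattern. For most of the list to be real, chance hits would have to be a small fraction of the total. Here they could account for all of it, and the estimated false discovery rate is close to 100%.

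Subtracting to obtain 15 real genes would not work either. The chance count has a standard deviation of roughly 33 even for independent tests, and considerably more when genes vary together. Conversely, four mice per genotype give limited power, so the result does not show that the receptor has no effect. A few strong changes could still lie within the list.

No number of affected genes can be reported from these counts. The defensible statement is that about 1,150 probe sets reached nominal P<0.05, against about 1,135 expected by chance, giving no evidence of an overall excess. The data should be reanalysed with a variance-moderated test and Benjamini–Hochberg correction, and the number of distinct genes passing a stated false discovery rate, such as 5%, should be reported. That number will probably be zero or a handful, and any candidates should be confirmed in independent mice.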